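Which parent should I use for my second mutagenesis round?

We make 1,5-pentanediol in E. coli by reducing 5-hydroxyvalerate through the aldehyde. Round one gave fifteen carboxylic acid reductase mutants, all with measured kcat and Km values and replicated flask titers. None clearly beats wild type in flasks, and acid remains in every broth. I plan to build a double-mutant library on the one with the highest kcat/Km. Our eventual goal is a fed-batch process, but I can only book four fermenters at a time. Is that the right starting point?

You cannot choose a parent until you know whether the process needs more reductase activity or less. Your enzyme makes an aldehyde, and if the next step falls behind, that aldehyde can damage cells and enzymes. It can also be reoxidized, leaving you with acid again after spending ATP and NADPH. Residual acid is thus ambiguous. Flasks, with their lower flux, may conceal all this, so a much less efficient mutant can look average there and lead in a fermenter.

Settle the direction before building the library.

1. Retain every mutant with normal growth and a flask titer roughly matching wild type, given your replicate scatter. Do not count leftover acid against it.
2. Work out each retained mutant's rate as v = kcat × S/(Km + S), and divide by the wild-type rate. You do not know the internal substrate concentration S, so use a plausible range and also compare kcat/Km.
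3. Fill your fermenters with wild type, the highest flask producer, the least active retained mutant, and one from the largest stretch of activity still uncovered. The least active one matters most here, because your current plan would never test it.
4. Sample diol, acid and biomass throughout, adding aldehyde if you have an assay. If lower activity improves both growth and conversion, suspect overload and test it separately by turning down expression of a faster enzyme.
5. Repeat the leading strain, then run it in fed-batch. A batch winner can still stall during feeding.
6. If it stalls, investigate the aldehyde reductase and its cofactor. An NADH-using replacement is worth testing under feeding, where a benefit may appear that batch runs miss. More of the NADPH-dependent enzyme, or added NADPH regeneration, can actually lower production.

Only then pick your parent, bearing in mind that second mutations may add nothing. Support for slow variants is limited, and slower is not generally better. These runs tell you which way your own pathway leans.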